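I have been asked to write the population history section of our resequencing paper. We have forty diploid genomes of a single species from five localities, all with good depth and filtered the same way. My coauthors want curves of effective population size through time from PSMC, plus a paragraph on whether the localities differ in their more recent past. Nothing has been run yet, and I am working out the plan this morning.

That paragraph will depend on the stretch where PSMC can inflate a single interval into an apparent boom and collapse. Using one interval pattern throughout feels fair, but no pattern is safe for everyone. A merged first interval can produce a spike, and dividing it can produce a spike where none existed. Perhaps merging forces one size onto a changing history, while dividing leaves too few events per parameter. Either way, I have to decide genome by genome.

I'll therefore fit each sample under `"4+25*2+4+6"`, `"2+2+25*2+4+6"` and `"1+1+1+1+25*2+4+6"`, with all other options fixed. I mustn't drop the first to save computing time, since the divided versions might agree on the same mistake.

Next comes one overlay per sample. For any recent step towering over its surroundings, I'll calculate its size relative to the higher step beside it. There is no established threshold, so I'll simply retain the fit with the mildest spikes, or the undivided fit if none has any. A peak missing from even one fit is probably artificial. An isolated peak in every fit leaves that time unresolved. Wide humps don't count against a fit, and neither does an inconvenient story. Fiddling with mutation rate or generation time would be pointless, as they only stretch the axes.

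After selecting, I'll verify that the ancient portions coincide across fits and that samples from one population resemble each other. Bootstraps will use each sample's retained pattern. Only stable features several intervals wide get a biological explanation.

The main figure will show the retained curves, the methods will list my rule and all forty choices, and the supplement will hold the rest. Before writing that localities differ recently, I need to see that difference with matching patterns.

I don't know how often dividing causes trouble, or whether the smoothest fit is right. I'll run SMC++ as a check and make no PSMC claims about roughly the latest thousand generations.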